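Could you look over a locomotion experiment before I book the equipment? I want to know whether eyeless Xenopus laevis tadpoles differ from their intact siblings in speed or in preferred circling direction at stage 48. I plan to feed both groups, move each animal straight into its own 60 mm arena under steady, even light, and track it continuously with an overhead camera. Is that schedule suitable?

Yes, it is. The time to worry about a recent meal is when you score whether tadpoles follow a rotating pattern. In practice, satiated animals often move too little in that test, so food is withheld for 24 hours beforehand. You will be tracking continuously in 60 mm arenas with no pattern, and under those conditions freshly fed tadpoles swim enough to give both speed and circling direction. Give the eyeless and intact animals the same meal at the same interval before recording, and book the equipment as planned.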